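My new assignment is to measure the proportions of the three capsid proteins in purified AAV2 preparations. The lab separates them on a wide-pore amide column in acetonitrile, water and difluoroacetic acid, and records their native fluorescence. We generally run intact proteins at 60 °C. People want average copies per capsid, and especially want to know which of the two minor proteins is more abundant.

Everything depends on how cleanly VP1 separates from VP2, so I will break with habit and begin at 25 °C on a shallow gradient. HILIC retention strengthens on cooling, and this close pair pulls apart. At our customary temperature, enough VP1 can be read as VP2 to cut their ratio roughly in two and make the wrong protein look more abundant. Neither counting three peaks nor getting good precision would expose that.

Since the advice rests on little data, I will try a single preparation at 25, 45 and 60 °C, judging resolution while watching recovery and carryover. The sign of overlap is two values trading signal while their sum holds steady.

Once satisfied, I will integrate VP3, VP1 and VP2 in that order, keeping any minor peak just after VP3 separate. Each area is divided by its protein's tryptophan count, and the quotients are scaled to total 60. Intact MS provides a cross-check, although both answers remain estimates. Without adequate separation or that check, I will pool the two minor proteins and leave them unranked.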